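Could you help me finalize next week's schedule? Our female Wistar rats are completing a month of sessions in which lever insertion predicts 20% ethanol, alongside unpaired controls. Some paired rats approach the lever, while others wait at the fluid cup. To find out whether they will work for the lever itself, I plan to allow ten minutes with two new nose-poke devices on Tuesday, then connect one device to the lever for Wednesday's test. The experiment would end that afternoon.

Test daily from Wednesday through Saturday, with no ethanol. Wednesday alone could miss conditioned reinforcement, which with ethanol cues sometimes appears on only some later days, and only in lever-approaching rats (sign-trackers). Tuesday's habituation won't ensure an early effect, and exploration masking it is just a hypothesis. Across all four sessions, contrast the active-minus-inactive difference in paired rats with that in controls, and contrast sign-trackers with your cup-waiters. Treat this as a local timing check, because the delay is one laboratory's finding, and others commonly see food cues work in one session without describing habituation.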